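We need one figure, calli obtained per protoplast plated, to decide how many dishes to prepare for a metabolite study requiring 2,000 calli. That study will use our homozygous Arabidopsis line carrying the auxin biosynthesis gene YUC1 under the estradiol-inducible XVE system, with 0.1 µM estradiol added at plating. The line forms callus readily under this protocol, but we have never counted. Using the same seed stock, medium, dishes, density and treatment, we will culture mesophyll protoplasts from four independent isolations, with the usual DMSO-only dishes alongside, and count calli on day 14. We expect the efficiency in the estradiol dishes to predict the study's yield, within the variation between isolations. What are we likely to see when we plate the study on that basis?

The prediction holds if a protoplast in the study experiences the same conditions as one in the pilot. The first possible difference is auxin exposure. Induced YUC1 raises auxin production, and the amount accumulating in the medium depends on cell number and volume, so efficiency could change sharply with plating density. However, density, medium and dishes are the same, and the study scales up by adding dishes, leaving the conditions within each unchanged.

Estradiol at 0.1 µM might give incomplete induction or decline over 14 days, and nutrients might become limiting. Any such effect will follow the same course in both experiments and is already included in the measured efficiency. The line also forms callus readily under this protocol, which rules out a dose that is grossly inadequate or inhibitory.

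Leaky XVE activity or induction-independent division could produce calli in the DMSO dishes. That would affect how much callus is attributed to estradiol, but the planning figure is simply the total yield in the estradiol dishes, with nothing subtracted. The shared homozygous seed stock removes segregation as a source of difference.

Sampling error remains. A few hundred calli counted per isolation would carry a counting error of roughly 5 to 7%, probably less than the differences in protoplast quality between preparations. Four independent isolations sample that larger variation well enough for planning dish numbers. With N protoplasts per dish and efficiency e, the requirement is 2,000/(N × e) dishes. Using the mean efficiency would fall short about half the time, so the observed spread supplies the appropriate margin.

The study is likely to yield calli at about the pilot's estradiol efficiency, within ordinary variation between isolations. The count should go ahead as planned, with the dish number calculated from the lower end of the measured range.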